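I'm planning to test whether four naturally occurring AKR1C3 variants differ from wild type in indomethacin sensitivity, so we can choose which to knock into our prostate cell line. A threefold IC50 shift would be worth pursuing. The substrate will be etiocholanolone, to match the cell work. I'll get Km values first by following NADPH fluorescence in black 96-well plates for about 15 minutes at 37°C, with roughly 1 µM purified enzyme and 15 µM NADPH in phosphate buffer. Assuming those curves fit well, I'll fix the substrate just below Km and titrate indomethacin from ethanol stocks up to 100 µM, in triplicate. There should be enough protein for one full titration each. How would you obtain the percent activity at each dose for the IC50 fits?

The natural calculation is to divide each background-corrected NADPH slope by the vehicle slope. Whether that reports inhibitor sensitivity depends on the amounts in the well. If 1 µM enzyme can run for fifteen minutes without exhausting 15 µM NADPH, it turns over less than once a minute, perhaps much less. Suppose the vehicle reaction below Km consumes 1 µM. At 90% inhibition I would be looking for 0.1 µM, under 1% of the starting fluorescence, in the presence of a drug that absorbs the exciting light. Background decay could plausibly be larger than that.

The arithmetic shows a risk but cannot predict how the blanks behave. That part comes from limited experimental evidence that blanks at high indomethacin can decline more steeply than complete reactions. Subtraction then yields negative activity, and correcting for dimming leaves it negative. A plate containing only NADPH and drug would reveal the size of the drift. Adding enzyme is unattractive, since protein is scarce and would bind more of the inhibitor.

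I would therefore stop the reactions with cold acetonitrile and measure extracted, derivatized 5β-androstane-3α,17β-diol by GC-MS with an internal standard. Percent activity would be 100 times product with drug over product in that variant's ethanol-matched control. My one preliminary check would be that product accumulates linearly up to the stopping time. I am confident in this readout, though the potencies remain to be measured.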